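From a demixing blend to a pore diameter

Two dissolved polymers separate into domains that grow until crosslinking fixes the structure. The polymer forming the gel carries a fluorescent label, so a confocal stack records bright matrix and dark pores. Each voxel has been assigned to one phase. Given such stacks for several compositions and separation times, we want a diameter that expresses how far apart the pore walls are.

A distance transform gives each dark voxel its distance to the nearest bright one. In an empty spherical pore of diameter D, the maximum is D/2, so doubling it recovers D.

Growing pores, however, can enclose matrix droplets. Place one of diameter d at the centre. An inscribed sphere must now fit between radii d/2 and D/2, giving a diameter of (D − d)/2. As d approaches zero, this approaches D/2, so even a tiny, correctly classified droplet halves the answer. Off-centre droplets cost less. Local thickness also fits spheres and is likewise biased downward. A composition that traps droplets therefore appears finer at identical wall spacing.

Connectivity supplies the remedy, since walls join the network and droplets do not. Label bright components in three dimensions, because struts can appear isolated in two. In a duplicate mask, make the completely surrounded components dark and repeat the transform, retaining the original for phase fractions.

This argument is geometric rather than experimental, so verify it by measuring across pores manually, in stacks with and without droplets.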